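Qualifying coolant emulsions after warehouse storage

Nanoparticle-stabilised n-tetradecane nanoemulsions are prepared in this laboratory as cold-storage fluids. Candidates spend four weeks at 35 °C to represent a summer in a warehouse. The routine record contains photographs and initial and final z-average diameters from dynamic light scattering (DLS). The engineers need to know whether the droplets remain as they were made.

1. Withhold approval if the only sizing evidence is matching z-averages. Warmth speeds oil transfer from small droplets to large ones, which that average can miss.

2. Size fresh and weekly portions by analytical centrifugation, because separation exposes coarse droplets. Initial settings are 1% v/v, 2 mm cells and 500 to 4000 rpm in stages.

3. Apply d = √[18ηv/(Δρa)], where v is creaming velocity, η aqueous viscosity, Δρ density difference and a centrifugal acceleration. The liquid oil's density is sufficient because you are following relative change.

4. Compare volume-weighted cumulative distributions, giving priority to width, which may respond before the mean. Flag growth, widening or a new population that exceeds replicate variation.

5. Seek confirmation from rising DLS polydispersity and optical microscopy. Age a squalane control too, since its much lower solubility helps identify ripening.

6. Record both instruments' results. Hidden coarsening is documented for only a few copolymer-stabilised systems, so this comparison shows whether it affects our coolants.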